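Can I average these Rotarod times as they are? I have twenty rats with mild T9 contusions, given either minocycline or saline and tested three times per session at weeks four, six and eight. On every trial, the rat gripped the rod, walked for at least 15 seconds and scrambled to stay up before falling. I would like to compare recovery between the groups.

Yes. Averaging becomes misleading when injured rats decline to hold on and receive 0 s, because the score then mixes willingness with ability. Your rats gripped, walked and fought the fall on every trial, so each time comes from a real attempt and there are no refusals to separate out.

Take the mean of each rat's three trials per session. Fit a mixed model with treatment, week and their interaction as fixed effects and rat as a random effect. Check the residuals, then report the group differences with confidence intervals.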